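A hasty reader, seeing mild division defects in fission yeast lacking the anchoring protein Pxl1, might call its role minor. But if the wall-building enzyme Bgs1 carries a fluorescent tag, the defects are partly corrected, possibly because the enzyme becomes more stable or active. A marker can change the very behaviour it is there to report.

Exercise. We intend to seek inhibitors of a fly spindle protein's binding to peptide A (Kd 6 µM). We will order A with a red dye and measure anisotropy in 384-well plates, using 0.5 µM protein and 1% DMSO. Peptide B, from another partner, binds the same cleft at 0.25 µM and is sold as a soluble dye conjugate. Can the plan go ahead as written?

Solution. The plan equates marked A with native A, yet a bulky addition can strengthen or weaken a molecule's associations. The dye is the counterpart of the tag on Bgs1, but the yeast case cannot tell us the direction of error. With peptides, one known outcome is insolubility, which only testing could establish for A. Even unaffected, A would be just 8% bound. The small signal would hide inhibitors, and adding much more protein would make them look weaker.

Yeast workers can simply omit their tag, whereas anisotropy needs a dye somewhere. Put it on B, since the tracer need not be the peptide we want to block. Measure labelled B's Kd in the plates with DMSO. If it remains 0.25 µM, half binding of 40 nM tracer takes 0.25 + 0.02 = 0.27 µM protein. Order A unlabelled as the positive control, and start screening once a titration to 120 µM drives anisotropy towards the free-tracer value.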